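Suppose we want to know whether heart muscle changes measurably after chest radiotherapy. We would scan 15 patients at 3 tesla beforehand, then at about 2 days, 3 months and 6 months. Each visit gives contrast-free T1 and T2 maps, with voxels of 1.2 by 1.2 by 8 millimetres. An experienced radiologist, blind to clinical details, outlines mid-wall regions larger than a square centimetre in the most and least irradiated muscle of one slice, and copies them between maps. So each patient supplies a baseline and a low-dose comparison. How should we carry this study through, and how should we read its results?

The first thing I wonder is whether hand-drawn regions could create a change by sampling different tissue at each visit. Blood and fat have very different relaxation times from muscle, so including the wall's edges would matter. But a square centimetre holds about 70 voxels, and mid-wall placement by an experienced reader keeps them largely clear of those edges. To mimic a radiation effect, placement would have to shift consistently with both visit and dose. Modest scatter is much more likely, and I can measure it by having a subset redrawn.

I also wonder about regional bias at 3 tesla, where field inhomogeneity can make healthy walls read differently. That could spoil a single comparison between high-dose and low-dose muscle. Here, though, each region has its own baseline, so stable offsets subtract out, and the low-dose region helps account for shared changes from scanner drift or systemic treatment. Neither concern undermines the design.

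I would therefore go ahead, keeping the scanner, sequences and cardiac phase constant. I would choose the slice and regions from the registered dose plan, record their doses, match them by landmarks at later visits, and check each copied outline for breath-hold displacement. For T1 and T2 separately, my main result would be the change from baseline in the most irradiated region minus the change in the least irradiated one, with the patient as the unit. I would report each region's own change too.

I would read an early, dose-related rise in both T1 and T2 as consistent with oedema or inflammation. A later T1 rise with normal T2 would suggest interstitial remodelling, without proving fibrosis. Equal changes in both regions could reflect systemic or low-dose effects. Flat results would mean no measurable change in the sampled muscle within six months, although shifts below roughly a few tens of milliseconds in T1, or one to two in T2, could be missed, as could later injury.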